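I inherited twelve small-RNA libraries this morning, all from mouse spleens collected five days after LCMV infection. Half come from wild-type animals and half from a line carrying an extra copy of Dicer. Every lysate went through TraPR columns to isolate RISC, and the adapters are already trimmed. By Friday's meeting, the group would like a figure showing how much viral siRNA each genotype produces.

What would I actually be counting at 21–23 nt? LCMV-infected spleen is rich in a 20-nt RNA made of one non-templated 5′ G and 19 terminal bases. It probably comes from viral mRNA ends and appears largely independent of Dicer. Its 21-nt relatives would enter my total and could pull the apparent peak down from 22 nt. TraPR won't protect me, because these fragments come through the purification too.

I therefore need an alignment that exposes the G. End-to-end mapping would lose those reads or call a mismatch. I'll map 18–32-nt reads to mouse plus LCMV with complete termini, using STAR in local mode. I'll require 16 matched bases, cap the mismatch fraction at 0.1, disable splicing and zero both length-scaled thresholds, for score and matches. The termini look alike, so multimappers stay, counted once each. I'll allow three soft-clipped bases at most and add them back when measuring length.

Next I'll list the commonest viral reads by position, strand, length and extra bases. At all four segment ends, I'll flag reads that start at the terminus with the added G, which is a trailing C in reverse-strand records. I must check that our reference doesn't already include it. Masking the ends would be quicker, but would throw away likely siRNAs.

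My estimate is 1,000,000 × unflagged 21–23-nt viral reads from both strands ÷ host miRNA reads. Beside it I'll plot the value with flagged reads of that size restored, since the inflation isn't well established and my filter may catch true products.

Finally, I'll look for a peak near 22 nt on each strand and tally each strand's 5′ positions modulo 22, segment-wide and in the terminal 100 nt. One abundant sequence mustn't explain the register. I'll also ask about Dicer-deficient material. If there is no peak, my axis will read "candidate siRNA-sized reads."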